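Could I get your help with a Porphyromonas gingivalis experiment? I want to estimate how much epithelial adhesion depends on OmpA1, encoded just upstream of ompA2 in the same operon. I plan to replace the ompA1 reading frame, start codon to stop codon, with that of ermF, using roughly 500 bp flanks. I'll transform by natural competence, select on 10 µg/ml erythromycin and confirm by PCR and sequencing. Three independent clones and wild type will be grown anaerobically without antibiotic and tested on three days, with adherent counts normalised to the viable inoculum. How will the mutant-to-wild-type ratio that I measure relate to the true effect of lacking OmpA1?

Your ratio isolates OmpA1 only if nothing else relevant differs between the strains, so the first thing I would consider is ompA2. A cassette carrying its own promoter or terminator could substantially change downstream expression. You are swapping only the reading frame, though, which keeps the native promoter, the intergenic sequence and ompA2's ribosome binding site, provided that site lies beyond the ompA1 stop codon. Translation also continues to the usual position. The new sequence could alter transcript stability somewhat, but mimicking a major adhesion defect would probably take a substantial fall in OmpA2, which this design makes unlikely. Independent clones would share any such effect, so ompA2 transcript measurement is the relevant check. The two proteins also associate, but any change in OmpA2 assembly caused by losing its partner is part of the real consequence of lacking OmpA1.

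The mutant also makes ErmF and has been through selection. Growing everything without erythromycin removes drug exposure as a difference, and any growth cost of ribosomal methylation is largely handled by harvesting at the same phase and dividing by viable inoculum.

That denominator corrects for how many live cells went in, but not for unequal survival afterwards. An outer membrane mutant might tolerate oxygen or host cell lysis less well, making death look like poor adhesion. To create a twofold defect, it would have to survive half as well as wild type. That seems unlikely with a short incubation, gentle lysis and OmpA2 still present, and you can check it by taking both strains through those steps without washing and plating them.

I expect your ratio to be a fair estimate of the true effect of lacking OmpA1, with no large built-in bias in either direction. A ratio of 0.6 would mean that roughly 40% of adhesion under these conditions depends on OmpA1, directly or through its role in the envelope. I would go ahead as designed.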